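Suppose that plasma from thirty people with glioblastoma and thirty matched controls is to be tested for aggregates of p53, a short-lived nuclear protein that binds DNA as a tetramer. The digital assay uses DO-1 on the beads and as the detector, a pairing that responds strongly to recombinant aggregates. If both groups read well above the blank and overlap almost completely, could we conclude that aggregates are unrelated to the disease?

Consider first what else could satisfy the assay. It requires two copies of an epitope on one particle, and the target carries several in its functional state. When both normal and abnormal forms qualify, similar totals can conceal very different amounts of the abnormal one.

Here the clue would be the height of the controls. DO-1 paired with itself gives substantial signal in healthy plasma, probably from native dimers and tetramers, and so shrinks the apparent contrast between groups. Declaring aggregates irrelevant would risk a false negative. The recombinant response offers no defence, since it shows only that aggregates are among the things detected.

The appropriate next step is to retain DO-1 capture and detect with PAb240, whose epitope becomes available on unfolding. Retest at least ten cases and ten identically collected controls with each detector, beginning at 0.3 µg/mL. Prefer the pair that separates them and brings controls down towards the blank. Expect this to be PAb240, despite its weaker showing on recombinant material, and repeat the full comparison with the chosen pair.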